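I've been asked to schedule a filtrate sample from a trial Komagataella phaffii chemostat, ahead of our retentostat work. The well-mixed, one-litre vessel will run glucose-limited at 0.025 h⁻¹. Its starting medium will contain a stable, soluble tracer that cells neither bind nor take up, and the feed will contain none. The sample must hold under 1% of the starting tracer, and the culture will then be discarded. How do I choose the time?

My first thought is five volume changes, though that means treating elapsed flow as proof of readiness. Cells can retain their history after their surroundings have settled. In this yeast, 18 rather than 12 days at this rate can nearly double maintenance in a subsequent retentostat.

But that requires a readout that depends on the cells' condition. Mine is an inert solute, and these cells go on to no further test. Medium washout is exactly what the five-volume rule describes.

The fraction remaining falls exponentially, reaching about 0.7% after five changes. Five divided by 0.025 gives 200 hours, so I'll sample at any convenient time after that.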